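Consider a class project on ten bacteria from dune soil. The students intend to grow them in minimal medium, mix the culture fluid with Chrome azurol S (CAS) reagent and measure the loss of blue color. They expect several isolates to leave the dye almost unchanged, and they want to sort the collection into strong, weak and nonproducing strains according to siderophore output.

The dye fades in response to whatever siderophore the cells made on the food provided. A pseudomonad can be strongly positive on succinate yet negative on glucose, while succinate understates other producers. A blue well therefore cannot establish that a strain is a nonproducer.

Give every isolate both substrates in separate flasks, with glucose at 20 mM and succinate at 30 mM, plus another substrate where possible. Inoculate with cells washed three times in saline, and omit iron from the M9-type base. Leave its phosphate near 70 mM, since lowering it can sacrifice yield, as happens in one rhodococcus.

Deal with phosphate interference by diluting both culture fluid and sterile medium fivefold in water. With reagent, this blank should match water. On days 3, 5 and 9, read the settled color at 630 nm and calculate (blank − sample)/blank. Obtain concentrations from the linear part of a desferrioxamine B curve prepared in diluted medium, and multiply by five.

Classify each isolate by its best titer. Withhold the label "nonproducer" until a further substrate and CAS agar are also negative.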